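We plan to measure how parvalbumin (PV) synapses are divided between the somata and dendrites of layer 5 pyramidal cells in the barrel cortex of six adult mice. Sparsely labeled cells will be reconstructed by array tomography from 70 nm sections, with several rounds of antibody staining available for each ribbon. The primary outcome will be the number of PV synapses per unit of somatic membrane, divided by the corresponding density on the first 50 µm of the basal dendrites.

Gephyrin will not be an inclusion criterion. In this preparation, demanding a gephyrin punctum removes a fifth to a third of somatic PV synapses and only about a tenth of dendritic ones, which would lower our primary outcome by roughly 10 to 25 percent. The losses include real GABAergic synapses that are recognizable by electron microscopy. The reason for the heavier somatic loss is unresolved.

1. We will stain for PV, GAD, VGAT, synapsin, GABA-A receptor α1 and gephyrin, align the sections, and trace each soma and its dendrites.
2. We will accept a PV bouton as a synapse when it carries GAD, VGAT and synapsin on at least two serial sections and has α1 immediately adjacent, on the traced cell, in at least one.
3. Because α1 has not been shown to be complete or less biased, we will measure the coverage of both postsynaptic markers. With those two channels hidden, an observer will select about 100 PV/VGAT contacts on layer 5 pyramidal somata and about 100 on their dendrites.
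4. The observer will then reveal the channels and record the fraction of contacts missing each marker in each compartment. Scoring will be repeated with the postsynaptic channels shifted to estimate chance apposition.
5. For each cell, we will divide accepted synapses by membrane area in each compartment, and then divide somatic density by dendritic density. We will make the same calculation for total contacts, which may include boutons that do not synapse on that cell.
6. Each accepted synapse will be annotated for detectable gephyrin. A negative entry will describe the staining only, since the protein could be absent, scarce or masked.

We will report the α1-confirmed ratio as the primary outcome, alongside the total-contact ratio and marker coverage, and will retain every accepted synapse whatever its gephyrin annotation.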